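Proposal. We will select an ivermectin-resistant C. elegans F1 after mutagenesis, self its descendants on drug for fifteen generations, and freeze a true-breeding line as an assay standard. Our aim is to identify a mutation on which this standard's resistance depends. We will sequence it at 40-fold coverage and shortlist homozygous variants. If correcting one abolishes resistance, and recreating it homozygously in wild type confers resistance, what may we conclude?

Review. The material is examined long after it was chosen, and propagation tends to strip away costly traits. Something comparable may occur when bacteria with a repressed feeding gene are overtaken by their less repressed sisters. Here, the founder could carry two recessive mutations heterozygously, with one becoming fixed and its partner in an essential gene being lost. Anyone explaining that founder would need its earliest descendants and their heterozygous calls.

However, such a loss misleads only when the claim reaches back to the founder. This proposal concerns the frozen standard, which is the very material being sequenced, and an allele it has lost cannot contribute to its resistance. The stated results would show that the homozygous mutation is necessary in that line and sufficient in wild type. I recommend proceeding with the late sample and homozygous filter as written.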